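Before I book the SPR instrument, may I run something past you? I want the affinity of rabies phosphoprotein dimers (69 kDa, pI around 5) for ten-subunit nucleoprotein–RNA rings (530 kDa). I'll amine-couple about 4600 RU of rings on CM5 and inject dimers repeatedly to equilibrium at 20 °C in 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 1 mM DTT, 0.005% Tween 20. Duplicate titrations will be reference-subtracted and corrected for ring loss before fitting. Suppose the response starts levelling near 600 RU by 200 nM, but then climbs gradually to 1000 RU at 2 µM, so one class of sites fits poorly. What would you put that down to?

I start from what a one-site fit assumes: a ligand with separate, identical sites, like an antibody binding a small antigen. A ring offers ten closely spaced subunits to a long, flexible dimer, so the first arrival could easily hinder the next. One dimer per ring should give 4600 × 69/530, or about 600 RU, which matches your first shoulder. Your 1000 RU corresponds to about 1.7 dimers per ring.

Could the climb be nonspecific? With a pI near 5, the dimer is negative at pH 7.5, as is the dextran, and salt and Tween further discourage sticking. Bulk refraction from 2 µM protein, about 0.14 mg/mL, is roughly 25 RU and is subtracted anyway. Neither is likely to supply 400 RU.

I also wonder whether amine coupling creates a weakened population of sites. It could contribute, but random damage would put the shoulder at one dimer per ring only by coincidence.

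I would put it down to a second dimer binding each ring more weakly than the first, plausibly through steric hindrance. I would fit two sequential binding steps, expecting roughly tens of nanomolar for the first, around 1 µM for the second, and saturation near 1200 RU. Book the instrument, and extend the titration towards 10 µM if solubility allows, to define that plateau.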